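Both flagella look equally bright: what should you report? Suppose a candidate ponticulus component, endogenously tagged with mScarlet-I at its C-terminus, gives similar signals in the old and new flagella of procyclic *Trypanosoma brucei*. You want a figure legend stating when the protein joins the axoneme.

Writing "incorporated during growth" risks calling a late protein early. Two related ponticulus subunits are enriched in old flagella with N-terminal mNeonGreen, and tagging their C-termini disrupts this. Replacement of the 3′ untranslated region (UTR), or interference by the tag, may be responsible. The fusion could also enter growing flagella without assembling.

**Check the other terminus.** Search TrypTag for N-terminal images first. For a matched comparison, use an N-terminal mScarlet-I line that retains the native 3′ UTR. Avoid original mScarlet, whose slow maturation can make early proteins appear late.

**Measure both lines.** Select cells with two kinetoplasts and one nucleus, in which the posterior flagellum is new. Divide its background-corrected intensity per micrometre by the old flagellum's, and plot the result against new flagellum length.

**Choose the wording.** Ratios around one in both lines justify "enters the growing flagellum". If the lines conflict, describe only the fusions' behaviour until an antibody or electron microscopy in untagged cells resolves it.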